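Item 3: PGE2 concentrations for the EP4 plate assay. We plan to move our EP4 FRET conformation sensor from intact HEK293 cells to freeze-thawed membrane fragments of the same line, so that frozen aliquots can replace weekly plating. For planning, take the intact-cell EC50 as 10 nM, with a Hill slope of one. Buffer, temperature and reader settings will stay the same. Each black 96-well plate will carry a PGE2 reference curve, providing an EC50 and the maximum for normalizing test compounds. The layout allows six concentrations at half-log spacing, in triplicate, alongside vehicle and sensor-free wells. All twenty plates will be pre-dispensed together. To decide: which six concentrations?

With an EC50 of 10 nM, the natural series is 1, 3, 10, 30, 100 and 300 nM, covering about 9 to 97 percent of the response. That is a good curve, but six half-log points span only about 300-fold, so it depends on the 10 nM carrying over to membranes.

Keeping buffer, temperature and reader settings constant removes several reasons for a shift. However, breaking the cells also removes the membrane potential, washes out GTP and exposes the receptor's inner face to assay buffer. If the sensor couples to G protein, nucleotide loss could stabilize a high-affinity state, while losing coupling partners during preparation could weaken binding. I can't predict the net effect, and it may be small.

Consider what a tenfold shift would do, though. At an EC50 of 1 nM, your lowest concentration already gives half the response, leaving the lower half of the curve unsampled. At 100 nM, your highest gives only 75 percent, and normalizing to it inflates every test compound's response by a third. In either case the vehicle and sensor-free wells would look fine, the triplicates would agree, and the poorly placed series would already be in all twenty plates. Sliding the series in advance only protects against one direction at the expense of the other.

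So before dispensing, thaw one aliquot of the membrane batch you will use and run a single wide PGE2 curve, from 0.01 nM to 10 µM in half-log steps, at the intended membrane amount and incubation time. That costs part of one plate. Then take the half-log step nearest the measured EC50, with two steps below it and three above, favoring the top because you need the plateau for normalization.

If the membrane EC50 is near 10 nM, dispense 1, 3, 10, 30, 100 and 300 nM. If it is near 1 nM, use 0.1 through 30 nM, and if near 100 nM, use 10 nM through 3 µM. Agree on that rule today, and let the membrane curve fix the numbers.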